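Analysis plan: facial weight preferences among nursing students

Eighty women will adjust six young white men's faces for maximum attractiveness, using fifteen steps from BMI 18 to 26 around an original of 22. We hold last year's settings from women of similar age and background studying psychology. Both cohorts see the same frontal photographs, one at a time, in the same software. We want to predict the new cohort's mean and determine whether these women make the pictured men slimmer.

We will use last year's mean, unadjusted, as the prediction, and its between-rater standard deviation for the power calculation.

Borrowing an optimum goes wrong when the stimulus format changes. Young men's faces presented as 3D models in front and half-profile views tend to be set about one and a half BMI units above frontal photographs, enough to remove an apparent preference for slimming. Here both cohorts see identical photographs in an identical display, so there is no format offset to add or estimate. Only the raters change, and a switch between similar groups usually moves the mean very little.

We will average each woman's six settings and compare these averages with 22 in a one-sample t test, reporting the mean and its 95% confidence interval. Welch's t test will compare the cohorts. If they agree closely, we will also report a combined estimate. We will plot the individual settings as a routine check on responding, and state our conclusion as a preference for faces in frontal photographs.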